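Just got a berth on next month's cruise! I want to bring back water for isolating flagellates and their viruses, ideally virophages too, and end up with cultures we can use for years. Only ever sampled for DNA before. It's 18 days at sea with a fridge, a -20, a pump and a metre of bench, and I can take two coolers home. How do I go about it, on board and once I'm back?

Bring back live, unfrozen water and start flagellate enrichments on board, then isolate at home. Skip the -20 for anything you want to grow.

On board:

- Collect from the surface and chlorophyll maximum, favouring productive stations and the last few days. Use bottles that have never held fixative.
- For flagellates, gravity screen through 10 to 20 µm mesh. Put 30 mL in vented flasks with a sterile rice grain or 0.01% yeast extract. Keep near sea temperature and transfer weekly.
- For viruses, refrigerate 0.5 to 1 L per station in the dark, prefiltered at about 3 µm. A 0.2 µm filter removes many giant viruses. If you can borrow a 100 kDa tangential flow unit, concentrate 10 to 20 L about a hundredfold.
- Travel with one cooler chilled for viruses and one near culture temperature, with headspace in the flasks.

At home:

- Clone flagellates by two or three rounds of dilution.
- Challenge these and an established Cafeteria strain with virus samples, then passage and endpoint dilute anything that lyses.
- Seek virophages by adding 0.2 µm filtrate to host plus giant virus, screening by qPCR or sequencing.
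- Cryopreserve hosts early in 5 to 10% DMSO, cooling 1 °C per minute, and test a thaw. Keep viruses at 4 °C and repropagate periodically.
- Mavirus-like virophages may not survive freezing as free particles. To archive one, let it integrate, without giant virus, into a host lacking inducible virophages, then clone and freeze carrier cells. Check that giant virus reactivates it from a thawed vial.

Check collection and import permits now, including Nagoya requirements.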